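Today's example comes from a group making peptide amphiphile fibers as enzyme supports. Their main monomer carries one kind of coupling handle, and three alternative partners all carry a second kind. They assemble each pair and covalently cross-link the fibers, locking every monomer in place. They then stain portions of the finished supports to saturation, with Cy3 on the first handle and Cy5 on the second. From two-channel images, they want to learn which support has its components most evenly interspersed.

Can we simply compare correlations? Recall when that gets us into trouble. If monomers already carry dyes while they assemble, the dyes can influence which neighbors they end up with. Putting Cy3 where Cy5 was may then give a different mean and distribution, and we need both assignments, along with label-free evidence, before ranking anything.

Now look at the order of operations here. These fibers were built and locked before they ever met a fluorophore. A dye arriving afterward cannot rearrange them. The handles were present during assembly, but they belong to the product, so any influence they had is part of what we want to measure.

We therefore proceed in the ordinary way. Check channel registration, bleed-through and staining specificity. Trace each fiber, subtract background, and calculate the normalized cross-correlation of its two intensity profiles at zero shift. Plot the values for each support, and compare their means, taking the uncertainty from independent preparations. A clearly higher mean indicates more even interspersion at the microscope's resolution. One staining scheme is enough for this job.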